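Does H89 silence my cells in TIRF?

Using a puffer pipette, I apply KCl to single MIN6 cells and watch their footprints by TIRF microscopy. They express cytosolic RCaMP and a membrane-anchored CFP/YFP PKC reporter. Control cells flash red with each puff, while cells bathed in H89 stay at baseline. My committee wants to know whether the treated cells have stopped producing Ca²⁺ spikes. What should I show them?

Show them YC-Nano50 traces. Even in TIRF, RCaMP's low affinity can hide small spikes that this more sensitive indicator detects.

Express YC-Nano50 alongside RCaMP on separate coverslips without the PKC reporter, which also emits cyan and yellow. Deliver matching puffs with and without H89, including it in both bath and pipette for treated cells. Once both indicators track control puffs, look for reversible, puff-locked yellow/cyan increases larger than buffer puffs produce. If these survive H89 while RCaMP stays flat, spikes persist in those parallel cells, although they may be smaller.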